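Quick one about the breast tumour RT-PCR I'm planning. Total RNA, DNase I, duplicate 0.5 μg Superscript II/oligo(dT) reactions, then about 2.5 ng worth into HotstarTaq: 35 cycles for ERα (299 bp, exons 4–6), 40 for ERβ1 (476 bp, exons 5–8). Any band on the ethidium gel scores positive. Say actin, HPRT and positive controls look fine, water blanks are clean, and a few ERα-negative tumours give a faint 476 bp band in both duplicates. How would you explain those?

With a faint band at 40 cycles, I'd briefly wonder about leftover genomic DNA, but it doesn't fit here. Primers in exons 5 and 8 span three introns, so the genomic product would be many kilobases long and couldn't run at 476 bp. That size requires the exons to be spliced together, and you've treated with DNase as well. Clean water blanks and agreement between separate reverse transcriptions also argue against stray contamination, while actin and HPRT show that the cDNA is usable.

There's no conflict with the ERα result, either. ERα and ERβ come from separate genes, ESR1 and ESR2, and a breast tumour can express ERβ without detectable ERα. Your 2.5 ng input is roughly a few hundred cells' worth of RNA, so a scarce transcript could easily give only a faint band after 40 cycles. An endpoint gel won't give you its abundance precisely, and bulk RNA speaks for the tissue as a whole.

The straightforward explanation is that those tumours contain ERβ1 mRNA, probably at a low level. Score them as ERα-negative and ERβ1-positive by RT-PCR, just as your rule says.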